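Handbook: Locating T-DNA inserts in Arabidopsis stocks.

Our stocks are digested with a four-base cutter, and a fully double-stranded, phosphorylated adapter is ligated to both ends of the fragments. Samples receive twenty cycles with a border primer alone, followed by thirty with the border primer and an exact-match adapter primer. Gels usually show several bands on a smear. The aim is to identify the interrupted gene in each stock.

Bands can usually be trusted without nesting when background depends on a highly degenerate primer binding twice within very few permissive cycles. Here, ligation puts a perfect primer site at both ends of ordinary genomic fragments. They amplify efficiently, so the usual concern about background holds and standard nesting applies.

1. Dilute the product 100-fold to reduce carryover of primers and unrelated fragments.
2. Amplify for about 25 cycles with the adapter primer and a second border primer nearer the junction. Requiring another match to the T-DNA enriches true flanks.
3. Run an adapter-primer-only reaction and identically processed wild-type DNA alongside. Bands in these lanes identify products that do not depend on the insert.
4. Excise bands unique to the complete reaction and sequence them from the nested primer. Require border sequence followed by plant sequence, because sharpness on a gel does not establish origin.
5. Map the flank and confirm it on undigested DNA with a locus primer and a border primer, since ligation can join unrelated fragments.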